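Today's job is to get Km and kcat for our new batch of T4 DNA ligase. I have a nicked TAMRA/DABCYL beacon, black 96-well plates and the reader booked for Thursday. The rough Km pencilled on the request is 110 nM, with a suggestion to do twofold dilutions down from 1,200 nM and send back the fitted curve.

That layout assumes the beacon keeps up at every concentration. At a few hundred nanomolar, its fluorescence can lag while the ligase works normally. Fitting those wells should pull Vmax and Km down, and adding an inhibition term would give me a meaningless Ki. Where I put the points matters most.

1. I'll run triplicates at 11, 22, 45, 75, 110, 150, 190 and 225 nM, with saturating ATP and about 1 nM ligase. If the lowest wells run out too fast, I'll use less enzyme.

2. I'll add 300, 600 and 1,200 nM as scouts. A ceiling around 300 nM has thin support and no confirmed mechanism, so I need to find my own.

3. I'll prepare standard curves of nicked and sealed beacon, building the sealed form with one continuous strand instead of the two short ones. Nicked beacon glows too, so my conversion factor is the sealed slope minus the nicked slope. I can't count on standards to repair a delay.

4. I'll read the raw curves before fitting, mark any lag or falling rate, and draw my cutoff comfortably below it.

5. If there is a downturn, I'll ligate fluorescently end-labelled substrate without quencher over the whole range in the same conditions, stop early and run a urea gel. I must multiply fraction ligated by substrate concentration, since saturation alone lowers the fraction. Inhibition is only a candidate if those amounts fall. High wells that match the gel and show no lag can join the fit.

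6. I'll divide the valid initial slopes by my conversion factor, fit v = Vmax[S]/(Km + [S]) and take kcat = Vmax/[E]. Then I'll refit without the top retained concentration to check stability.

My reply will list what I excluded and why. It will also warn that twice Km reaches only two-thirds of Vmax, so kcat is extrapolated and Km could be uncertain by roughly a third. If Km comes out near or above my ceiling, I'll switch to gel time courses.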